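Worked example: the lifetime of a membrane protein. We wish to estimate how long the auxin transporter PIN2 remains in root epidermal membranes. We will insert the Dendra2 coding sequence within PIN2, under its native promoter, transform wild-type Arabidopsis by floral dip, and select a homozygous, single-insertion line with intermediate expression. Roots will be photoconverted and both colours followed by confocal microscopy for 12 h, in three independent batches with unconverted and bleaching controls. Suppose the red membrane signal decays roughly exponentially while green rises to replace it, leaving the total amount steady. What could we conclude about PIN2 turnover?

The measured molecule begins as a transgene product made alongside native PIN2. The tag or the extra gene dose could alter its trafficking, but a native promoter, internal insertion and intermediate expression make a large distortion unlikely, provided that the fusion shows normal polarity and the roots grow normally. Rescue of a pin2 mutant would strengthen that assumption.

After conversion, a red molecule can remain in the membrane, enter an endosome and return, or travel to the vacuole. Molecules that return are counted again, so the decay reflects net loss and is slower than individual rounds of endocytosis. Dendra2 released in the vacuole lies outside the membrane measurement, and bleaching is covered by the controls.

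Red protein can also be spread over new membrane as cells grow and divide. With meristem cell cycles of roughly 15 to 20 hours, this would dominate only if the decay were similarly slow. For a half-life of a few hours it is a modest correction. On the green side, newly made protein is briefly invisible while its chromophore matures, which makes red the better source of a rate.

The result therefore supports continuous turnover at an approximately steady state, with old PIN2-Dendra2 leaving the membrane by roughly first-order kinetics and new protein replacing it at a matching rate. Fitting the bleaching-corrected red signal gives a rate constant k, a half-life of ln 2/k and a mean lifetime of 1/k. These describe the fusion's persistence in the membrane pool, including recycling, and are a reasonable estimate for PIN2 under these conditions.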